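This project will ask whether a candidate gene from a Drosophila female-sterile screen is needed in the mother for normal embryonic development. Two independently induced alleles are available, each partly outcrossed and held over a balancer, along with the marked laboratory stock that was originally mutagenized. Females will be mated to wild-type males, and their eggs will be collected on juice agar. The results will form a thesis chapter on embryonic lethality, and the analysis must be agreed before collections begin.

**Controls.** Mutant, parental and balancer heterozygote mothers will be run together with the same male stock. The parent alone is an unsafe baseline. One Zuker *bw; st* parent hatches about half its eggs, against over four-fifths for partly outcrossed heterozygotes, shifting a mutant's deficit by about 30 points. Its eggs most likely fail no later than the first mitosis, whether by arresting after fertilization or by never being fertilized. We will check our own parent for a similar shortfall.

**Hatching.** We will score 300 to 400 eggs per genotype, across several collections, after 48 hours at 25°C. The controls will be compared first. If both hatch well, mutants will be compared directly with the parent.

**Staging.** If the parent hatches poorly, we will fix at least 150 eggs per cross after 50 and 90 minutes at 25°C, stain with 0.1 μg/ml DAPI, and leave them overnight in 90% glycerol at 4°C. A sperm tail marker will identify unfertilized eggs. Through cycle 8 we will use cycle ≈ 1 + log2(nuclei), and later cycles will be estimated from peripheral nuclei.

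**Statistics.** For each allele, ordinal logistic regression will compare the three maternal genotypes. The pairwise P values, smallest first, will be tested against 0.0167, 0.025 and 0.05, stopping at the first failure.

**Main comparison.** We will analyze all eggs, then repeat after removing from every genotype those that have not completed cycle 1. Both analyses and the fractions removed will be reported. The exclusion discards mutant effects at or before cycle 1 and does not measure the hatching loss due to the mutation.

**Decision.** If the controls converge and both alleles lag behind both, we will report a probable maternal effect and seek confirmation by transgenic rescue. If the controls still differ or the lag vanishes, we will try further outcrossing and retest before making a claim.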